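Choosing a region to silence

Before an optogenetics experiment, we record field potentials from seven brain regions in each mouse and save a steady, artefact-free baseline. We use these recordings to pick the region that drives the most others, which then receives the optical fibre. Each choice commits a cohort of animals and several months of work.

1. Hold off ranking regions until the network has been cross-checked. A few nonlinear couplings can make linear measures invent links throughout it, so the apparent hub may drive very little.

2. Calculate partial directed coherence (PDC) as the linear estimate. Fit a multivariate autoregressive model, selecting its order by the Bayesian information criterion. With coefficient matrices A_m and sampling rate fs, form A(f) = I − Σ_m A_m exp(−2πifm/fs). PDC from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|².

3. Test each link against at least 100 phase-randomised surrogates, but treat survivors as provisional. The model may use other regions as proxies for inputs it cannot represent. Randomisation destroys those relationships too, so false links can pass.

4. Calculate partial mutual information on mixed embedding (PMIME), because it accommodates nonlinearity. Allow lags covering every plausible delay. For each target, keep selecting the lagged variable that adds most conditional mutual information about its future, using nearest-neighbour estimates, until the gain is insignificant. Score each driver as I(future; its selected lags | other selected lags)/I(future; all selected lags), where I denotes mutual information. Nonzero scores are links.

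5. Compare densities and edges. If PDC is far denser and conflicts strongly with PMIME, suspect nonlinearity and set aside its entire ranking, because errors reach the linear pathways too.

6. Consider band-limited coupling before accepting PMIME, which can fail there. Disagreement alone does not prove nonlinearity. Use PDC for linear coupling, though it may miss slow links, and PMIME for broadband nonlinear coupling. If coupling is both nonlinear and band-limited, record the target as unresolved.

7. Verify the choice, because labs report mixed results and no alarm density is established. Simulate known networks with our data's length and spectra, using linear, quadratic and band-limited couplings. Tally every edge over about 100 realisations. Rank regions by outgoing links only with a measure that recovers real edges and reports absent ones at roughly the significance level or less.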